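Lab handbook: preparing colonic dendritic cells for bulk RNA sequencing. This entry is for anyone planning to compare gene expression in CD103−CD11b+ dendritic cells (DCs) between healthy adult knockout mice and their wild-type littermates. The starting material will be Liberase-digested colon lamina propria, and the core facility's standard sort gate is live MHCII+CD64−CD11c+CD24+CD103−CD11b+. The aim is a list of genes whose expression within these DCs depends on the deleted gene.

Split the facility's gate by CD14 and CD26, and make a separate library from each of its three populations. The unsplit gate contains two kinds of DC and an atypical macrophage. If their proportions differ between genotypes, genes will appear to change even when expression within each cell type is unchanged.

1. Take the same colon region from every mouse. The mixture varies along the colon, so unmatched tissue can mimic a genotype effect.
2. Stain CD14 and CD26 together, with a CD26 isotype control to place the boundary. Never put CD14 in the dump channel, because that discards one of the DC populations.
3. Run a few samples first and view the CD64− gate before any CD14 exclusion. Conventional macrophages should stain well for CD14, which shows that the reagent works.
4. Exclude Ly6C+, CD64+ and CD88+ cells from live MHCII+ cells. This removes monocytes and conventional macrophages. The atypical macrophages remain, and F4/80 would miss them too.
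5. Gate CD11c+CD24+ and then CD103−CD11b+ cells. Keep CD103+ DCs apart, as they lie outside this comparison.
6. Sort CD14−CD26+ conventional DCs, CD14+CD26+ DCs and CD14+CD26− macrophages into separate tubes. Do not pool the two DC populations, because they are not interchangeable.
7. Record each mouse's fractions, so that you can tell altered abundance from altered expression. The CD14+ subsets total roughly 30% of the gate, but that figure cannot correct a mixed library.
8. Confirm the split on spare cells. The CD26− cells should be vacuolated and engulf more apoptotic cells, and of the CD14+ subsets only the CD26+ one should induce Th17 cells in OT-II cultures with peptide and TGFβ. Do not rely on Zbtb46 mRNA in your libraries to establish identity.

Test for genotype effects within each population, and draw your DC gene lists from the two CD26+ populations only.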